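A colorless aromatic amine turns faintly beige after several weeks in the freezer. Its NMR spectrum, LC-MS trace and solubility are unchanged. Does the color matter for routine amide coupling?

No, a faint beige color with unchanged NMR, LC-MS and solubility doesn't matter for routine amide coupling. Aromatic amines form traces of strongly colored oxidation products, visible at levels far too low to affect your stoichiometry. Use it as it is, with your usual equivalents, and expect the color to come out during workup or chromatography.

To slow further darkening, store it under nitrogen or argon in a tightly capped amber vial, and let it reach room temperature before opening so that moisture doesn't condense inside. Recheck it if it turns dark brown, becomes sticky or leaves insoluble material, at which point a short silica plug or recrystallization usually restores it.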